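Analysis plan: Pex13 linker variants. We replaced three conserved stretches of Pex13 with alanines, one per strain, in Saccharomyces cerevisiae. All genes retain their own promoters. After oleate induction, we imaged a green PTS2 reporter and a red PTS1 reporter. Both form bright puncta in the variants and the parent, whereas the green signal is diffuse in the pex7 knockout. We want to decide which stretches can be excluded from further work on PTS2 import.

These images record cargo accumulated over hours by Pex7, a reusable carrier. Spare and newly made Pex7 may fill peroxisomes even when recycling fails, and the knockout cannot reveal that reserve. We will therefore exclude nothing until we have retested with Pex7 scarce.

1. We will insert a tetracycline-responsive riboswitch just upstream of the PEX7 start codon in the parent and each variant. All cultures will receive 250 µM tetracycline throughout induction.
2. We will immunoblot functionally tagged Pex7, aiming for a matched, roughly tenfold reduction. That target rests on one motif, so we will weaken repression if parental import fails.
3. The primary comparison will be each variant's peroxisome-to-cytosol fluorescence ratio against the parent's at each Pex7 level.
4. At native expression, we will clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total Pex7. Enrichment will suggest trapping.

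A PTS2 gap that opens upon depletion, with PTS1 normal, will be reported as a requirement when Pex7 is limiting. Loss of both reporters will suggest a general defect.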